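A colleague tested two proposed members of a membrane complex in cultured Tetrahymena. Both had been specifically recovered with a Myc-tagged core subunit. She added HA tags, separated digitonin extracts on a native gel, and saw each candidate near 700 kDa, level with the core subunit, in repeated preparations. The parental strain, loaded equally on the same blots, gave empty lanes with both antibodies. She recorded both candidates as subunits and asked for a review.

Her reading is sound. A large band common to several HA-tagged lines deserves a second look when it might come from the antibody, because anti-HA can recognize unrelated material and make every candidate seem to occupy one complex. Such a band would also show up in cells carrying no tag. Her parental lanes had the same loading and detection and were empty, so the signals can be assigned to the tagged proteins.

The usual interpretation therefore applies. Each candidate repeatedly travels with an established subunit and is specifically recovered with it, which together justify inclusion. She has no need to change epitopes or buy another antibody. Both bands are present, so the extraction conditions can stay as they are too.

She should proceed with the write-up, presenting uncropped blots with the parental lanes and the pull-down controls. As always, a firmly bound client could meet the same criteria. Antibody background is inconsistent between organisms and laboratories, so she should check the parental lane again whenever she changes strain or antibody lot.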